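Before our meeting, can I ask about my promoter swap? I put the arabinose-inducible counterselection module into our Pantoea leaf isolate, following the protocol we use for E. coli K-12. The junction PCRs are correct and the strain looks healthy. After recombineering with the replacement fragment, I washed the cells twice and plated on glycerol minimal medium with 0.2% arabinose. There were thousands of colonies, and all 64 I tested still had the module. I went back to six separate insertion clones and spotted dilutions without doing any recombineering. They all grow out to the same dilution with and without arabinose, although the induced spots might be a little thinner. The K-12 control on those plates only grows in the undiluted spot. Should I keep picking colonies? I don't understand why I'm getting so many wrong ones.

Stop picking. Your spot test shows that the module barely kills this Pantoea, so unedited cells survive and swamp any recombinants. The K-12 control clears the plates, and six clones behaving alike argues against separate escape mutations. These modules must be harmless uninduced yet lethal induced, and that balance can be lost completely even in a close relative.

- Weak induction is my best bet, given the thinner spots. Pantoea generally consumes arabinose, unlike many lab K-12 strains, and uptake or regulation may differ. Check growth on arabinose alone, and repeat the spots at 0, 0.2, 1 and 2%, including the parent. If more arabinose doesn't help, compare other variants side by side in Pantoea, including a tetracycline-inducible version, and try a second locus to separate host from site effects.
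- The toxin may work poorly in this host. Test a fluorescent reporter under the same promoter. Strong fluorescence points towards changing the toxin, and weak fluorescence towards changing the promoter.
- All six clones could share a defect from the template. Junction PCRs would miss that, so sequence the whole module from one, and check whether it includes araC or relies on the host's. Compare it with the protocol's exact version, since a regulator change that is harmless in K-12 might matter here.

Before recombineering again, look for at least 10,000-fold killing, since recombinants may be rarer than one in a thousand. Then allow about four hours of recovery before plating so edited chromosomes can segregate, and include a no-DNA control.

If the titration fails and you have no variant that kills, I'd move to sacB on salt-free LB with 5 to 10% sucrose. Spot-test that first too, including the parent, because some Pantoea turn very mucoid on sucrose.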